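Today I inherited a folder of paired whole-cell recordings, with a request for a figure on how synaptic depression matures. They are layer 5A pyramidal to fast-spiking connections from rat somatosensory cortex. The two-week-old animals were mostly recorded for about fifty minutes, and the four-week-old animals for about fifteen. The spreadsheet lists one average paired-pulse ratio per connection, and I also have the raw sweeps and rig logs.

I can't use those averages, because age is confounded with recording length. Dialysing these pyramidal cells appears to raise release over 20–30 minutes, enlarging EPSPs and lowering the ratio. Longer recordings would exaggerate depression in the younger rats.

I'll recover each pyramidal break-in time and recompute mean EPSP2 / mean EPSP1 for the following ten minutes. That matched window becomes my figure. Checking the difference at plateau will require longer four-week recordings. During those, I'll swap each partner separately to test whether only a new pyramidal cell restarts the drift.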